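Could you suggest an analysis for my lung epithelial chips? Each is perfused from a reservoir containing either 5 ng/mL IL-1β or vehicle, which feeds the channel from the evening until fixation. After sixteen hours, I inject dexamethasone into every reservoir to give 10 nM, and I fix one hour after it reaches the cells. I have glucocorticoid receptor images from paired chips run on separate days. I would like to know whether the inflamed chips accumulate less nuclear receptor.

Use an ordinary paired comparison. Average the background-corrected nuclear intensity for each chip, calculate 100 × inflamed / steroid-only for each pair, and report the mean and confidence interval across days.

I would hesitate if you had switched to a cytokine-free feed for the steroid hour, since inhibition built up overnight can fade that quickly once IL-1β is gone. Your reservoir supplies it until fixation, so the cells have both prior and ongoing exposure. Analyze the chips you have, and describe the result as the effect of continuous IL-1β.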